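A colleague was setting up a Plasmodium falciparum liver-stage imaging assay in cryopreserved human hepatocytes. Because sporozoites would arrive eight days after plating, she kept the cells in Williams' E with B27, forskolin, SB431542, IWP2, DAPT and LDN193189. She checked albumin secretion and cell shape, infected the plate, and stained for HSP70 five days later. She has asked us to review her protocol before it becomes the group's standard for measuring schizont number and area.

The medium needs reconsidering. This cocktail preserves hepatocyte differentiation, but expect it to give no more schizonts than B27 medium alone, and probably fewer, smaller ones. That holds even though three ingredients help separately, so neither albumin nor the ingredient list can justify it. She should add compounds singly to Williams' E plus B27 and score the parasites, trying 0.5 µM IWP2 for size, 10 µM SB431542 for counts, and 5 µM DAPT for both. A mixture should become standard only if it beats the base and its best single ingredient with the same donor and sporozoite batch.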